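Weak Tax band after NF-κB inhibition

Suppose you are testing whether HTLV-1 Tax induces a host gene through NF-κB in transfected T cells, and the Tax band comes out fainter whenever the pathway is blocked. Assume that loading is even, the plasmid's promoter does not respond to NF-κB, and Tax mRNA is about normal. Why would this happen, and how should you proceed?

NF-κB activity stabilizes Tax protein. In transfected Jurkat cells, blocking the pathway accelerates Tax decay and lowers its level. Nobody yet knows what share of the loss comes from decay, and slower synthesis may play a part.

ACHP, dominant-negative IκBα and NF-κB-defective mutants such as M22 all leave less Tax. Your gene could therefore lose induction under all three simply for lack of its inducer. The effect is not seen uniformly across laboratories, so begin by establishing it in yours.

1. Run three independent experiments, taking protein and RNA from the same cultures at the same time. Include the appropriate vehicle, empty-vector or wild-type control, and check that the pathway is blocked and the cells are viable.
2. Quantify Tax against a loading control within the blot's linear range. Normal CREB reporter activity or good expression in 293T cells is no substitute. The blot reveals whether Tax fell, but not why, or whether that mattered to your gene.
3. If Tax proves clearly detectable and unchanged, read the experiment normally. You can also stop here if the gene remains fully induced under blockade.
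4. If both fall, a reasonable first attempt, though not an established fix, is to compare at equal Tax protein. Give uninhibited cells progressively less wild-type plasmid, holding total DNA fixed.
5. Check that similar proportions of cells express Tax, for example by intracellular staining. Graph induction against measured Tax and add the blocked sample.

A point far below the curve favors an additional role for NF-κB, although stress, off-target drug action or another mutant defect could also put it there. A point on the curve means that Tax loss could suffice. If the matched Tax level hardly induces the gene, the comparison cannot decide. In those last two cases, write that the lost induction may reflect weaker signaling, less Tax or both.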